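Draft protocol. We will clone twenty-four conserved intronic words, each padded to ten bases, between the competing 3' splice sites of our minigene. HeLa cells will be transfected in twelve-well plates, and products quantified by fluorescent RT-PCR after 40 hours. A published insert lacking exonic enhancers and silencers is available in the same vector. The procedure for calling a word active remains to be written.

Comments. The available blank was made by excluding one kind of activity, which leaves other kinds possible. Any that mimics the test effect will be deducted from it. Non-infectious particles lacking their envelope protein illustrate this: they can show more nonspecific sticking to lactobacilli than envelope-bearing particles do, probably through sugars, so using them as a blank understates envelope-specific capture. Here, an active blank would cost you real hits and could create false enhancers.

The published insert may contain an intronic element that suppresses the intron-proximal site, in which case words matching it may be suppressors too. I suggest adding these steps.

1. Screen all controls and their junctions against exonic signals and conserved intronic motifs, checking whole motif families.
2. Transfect six to nine unrelated ten-base controls in triplicate, since some shift splicing despite a clean screen.
3. Calculate distal / (distal + proximal). Reclassify and report controls that match a motif and shift as predicted, keeping unexplained outliers visible.
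4. Test each word against the remaining controls' average at p below 0.01, then repeat against the most suppressive of them to see which calls hold.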